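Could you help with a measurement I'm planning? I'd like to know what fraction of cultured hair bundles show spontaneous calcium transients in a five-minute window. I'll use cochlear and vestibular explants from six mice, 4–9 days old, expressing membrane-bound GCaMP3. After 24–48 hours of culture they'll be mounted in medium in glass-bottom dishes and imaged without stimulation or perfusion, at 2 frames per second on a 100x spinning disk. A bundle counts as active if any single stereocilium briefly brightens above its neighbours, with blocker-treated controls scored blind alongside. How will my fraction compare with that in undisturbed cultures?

Hair bundles are sensitive motion detectors, so the natural question is whether stray currents in the dish could trigger events that you would score as spontaneous. Your blocker controls would not separate the two, since blocking transduction channels would suppress both.

The forces involved are very small, however. Without perfusion, what remains once the medium settles is mainly slow convection, which weakens further near the tissue surface. As a rough estimate, flow of a few micrometres per second exerts a few tenths of a piconewton on a bundle. With a stiffness on the order of one piconewton per nanometre, that gives less than a nanometre of deflection, below the bundle's own thermal motion. Slow, steady displacement is also countered by adaptation.

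The pattern you are scoring helps too. A disturbance large enough to matter would move the linked stereocilia together and tend to light up many of them, often across adjacent bundles. It would be a poor way to produce brief, isolated brightening of one stereocilium above its neighbours.

Fluid movement should therefore add little or nothing to your count, and your preparation is effectively undisturbed. Expect the fraction of bundles with detectable transients in five minutes to be about the same as in undisturbed cultures of the same age and organ, within sampling variation across your six mice.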